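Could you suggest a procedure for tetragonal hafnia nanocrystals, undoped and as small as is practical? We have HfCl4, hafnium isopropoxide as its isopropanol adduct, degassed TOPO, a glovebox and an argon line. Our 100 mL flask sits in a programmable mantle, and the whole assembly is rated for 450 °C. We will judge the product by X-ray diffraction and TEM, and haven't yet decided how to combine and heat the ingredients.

People usually ask first whether their equipment can stand this chemistry's temperatures, but your rating leaves ample room. The open decision that matters is when the reactants meet the heat. A mixture warmed gradually visits every lower temperature, and if it can crystallize at one of them, its structure may be settled before the program finishes.

With your mantle, it would be natural to load everything and ramp to 340 °C. That gives monoclinic rods, probably because nuclei appear above about 200 °C and lengthen along one axis. You might then decide that the tetragonal phase needs a dopant, or lower the final temperature in pursuit of smaller crystals.

Instead, drop the solids into fully heated TOPO. Anywhere from 340 to 390 °C gives tetragonal dots, and the hotter end gives slightly smaller ones, so choose 390 °C.

In the glovebox, mix 0.64 g of HfCl4 with 0.95 g of the isopropoxide adduct, which is 2 mmol of each, and seal them in a transfer vessel that fits the flask. Bring 10 g of TOPO to 390 °C under argon. With vigorous stirring and an argon counterflow, add the powder in one portion. Use a shield and vent into the hood, because flammable, corrosive vapors can come off quickly. Try a two-hour hold, cool to about 80 °C and wash with acetone. Expect dots of about 3.7 by 2.9 nm.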